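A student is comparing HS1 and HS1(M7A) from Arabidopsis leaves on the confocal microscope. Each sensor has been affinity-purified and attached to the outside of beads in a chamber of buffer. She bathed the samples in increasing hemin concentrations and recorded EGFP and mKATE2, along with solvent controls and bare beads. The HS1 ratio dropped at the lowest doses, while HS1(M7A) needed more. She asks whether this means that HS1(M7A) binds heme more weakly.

The sensors sit on bead surfaces, in direct contact with the bath. Added hemin can reach them, so the usual binding interpretation applies.

Doubt arises when the sensor is inside a leaf disc. There, hemin without surfactant can fail to affect even the cytosol, probably because it is poorly absorbed. One then uses 5-aminolevulinic acid to increase heme and gabaculine to deplete it, expecting changes in the cytosol, plastids and mitochondria but little in nuclei. Labs disagree on how general this is, so it needs checking in any tissue used. Beads present no such barrier, and she can derive her comparison directly.

1. At equilibrium, free heme H and the dissociation constant K set the occupied fraction, θ = H/(K + H).
2. Occupied sensors emit less green light, while red light tracks the protein present. Subtract the bare-bead background and calculate r = summed EGFP/summed mKATE2 for each bead.
3. Each bead mixes two states, so r = r_empty(1 − θ) + r_full θ. Take r_empty from heme-free sensor in solvent and r_full from the high-dose plateau, separately for each variant.
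4. Rearrange to obtain θ = (r_empty − r)/(r_empty − r_full). This removes differences in how strongly the variants are quenched.
5. Plot θ against hemin dose, using readings that have stopped changing and equal amounts of sensor per chamber. Since θ is one half when H equals K, the curve with the higher midpoint indicates weaker binding.
6. Repeat with fresh dilutions to estimate the uncertainty in those midpoints.

Her reading is the right one: a curve shifted toward higher doses supports lower affinity for HS1(M7A). She should call the midpoints apparent values, because binding and aggregation make free heme lower than the amount added. The hemin titration is the appropriate experiment for this ranking.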